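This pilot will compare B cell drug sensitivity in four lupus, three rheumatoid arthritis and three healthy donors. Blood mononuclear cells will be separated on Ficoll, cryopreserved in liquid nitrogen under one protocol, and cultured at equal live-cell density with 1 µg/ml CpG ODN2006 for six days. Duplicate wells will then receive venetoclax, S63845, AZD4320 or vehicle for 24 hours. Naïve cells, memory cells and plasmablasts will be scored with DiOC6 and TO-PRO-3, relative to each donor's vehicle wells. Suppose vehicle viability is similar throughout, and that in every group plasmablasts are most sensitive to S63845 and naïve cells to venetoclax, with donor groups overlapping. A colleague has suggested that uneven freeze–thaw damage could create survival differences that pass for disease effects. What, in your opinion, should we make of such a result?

If this conclusion turned out wrong despite similar vehicle viability, where would I look? Uneven freeze–thaw damage could create a false disease effect, but the groups overlap, so there is no such effect to explain. Acute thaw injury also plays out mostly within a day or two, whereas dosing follows six days of culture from equal live-cell numbers. The subset comparison is made within each donor, against that donor's vehicle wells, so damage would have to bias two drugs in opposite directions across subsets in every group. I find that very unlikely.

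What the controls can't see is selection. Freezing and CpG culture could remove fragile, disease-associated cells, and the plasmablasts scored will mostly have formed in vitro. That could plausibly hide a difference present in fresh blood, but it wouldn't invalidate the pattern in the cultured cells.

I would take the result as evidence that drug sensitivity follows differentiation state, with plasmablasts relying more on MCL-1 (S63845) and naïve cells on BCL-2 (venetoclax). Freeze–thaw variation doesn't undermine that. I would report no evident disease difference in CpG-stimulated cells, while noting that three or four donors per group cannot establish equivalence.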